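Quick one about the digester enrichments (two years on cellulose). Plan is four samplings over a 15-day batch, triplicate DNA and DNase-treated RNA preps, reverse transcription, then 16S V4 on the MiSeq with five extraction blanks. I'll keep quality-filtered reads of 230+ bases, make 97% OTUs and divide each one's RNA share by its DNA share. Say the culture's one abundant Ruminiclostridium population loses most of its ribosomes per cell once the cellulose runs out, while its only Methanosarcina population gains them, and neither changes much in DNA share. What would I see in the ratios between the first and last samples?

Let's start with what this method was built for: mixed microbial communities in which each OTU stands for a reasonably coherent population and rRNA reads track ribosome content. Does our enrichment fit?

Clustering at 97% could merge populations with opposite responses. To cancel a trend, though, a hidden relative would need to contribute RNA comparable to our target's. We have only one abundant Ruminiclostridium and one Methanosarcina, and a bacterium and an archaeon won't cluster together. Their V4 sequences, about 253 bases long, also both clear our length filter.

We also rely on shares standing in for amounts. Gene copy number and primer bias should stay roughly constant within each population, so they largely cancel across time. The shared RNA total does change, however. Erasing the Ruminiclostridium decline would require the rest of the community to lose ribosomes just as steeply, or Ruminiclostridium to supply nearly all the RNA throughout. Neither is likely with Methanosarcina gaining ribosomes and other populations still using fermentation products.

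So we should see the Ruminiclostridium ratio fall and the Methanosarcina ratio rise between the first and last samples. The shrinking RNA pool may soften the fall and enlarge the rise, so the fold changes won't exactly equal those in ribosomes per cell.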